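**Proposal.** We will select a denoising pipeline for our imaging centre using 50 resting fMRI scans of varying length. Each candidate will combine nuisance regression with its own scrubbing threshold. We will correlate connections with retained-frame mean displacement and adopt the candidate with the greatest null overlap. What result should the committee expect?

**Review.** Each candidate is graded on material it has itself selected. Such a score overlooks whatever the selection excludes, much as a survey of microbes caught on a seawater filter undercounts the tiny ones that pass through.

Here scrubbing is the filter, and the worst frames escape assessment. Several candidates may score well, and I suspect aggressive scrubbing could win while leaving some participants with unreliable estimates.

Connectivity can clear the displacement test and still depend on how many frames each person lost. For every candidate, please also test scrubbed-frame count and proportion retained against their permutation nulls. Aim for over 95% overlap on all three, and revise denoising or exclusions wherever one fails. If passing takes many exclusions, change the denoising.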